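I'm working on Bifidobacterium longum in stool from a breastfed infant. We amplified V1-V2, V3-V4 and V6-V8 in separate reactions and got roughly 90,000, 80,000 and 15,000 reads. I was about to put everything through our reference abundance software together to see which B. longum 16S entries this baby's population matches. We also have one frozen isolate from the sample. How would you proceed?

Do that run, but also reconstruct the full community from V1-V2, V3-V4 and V6-V8 individually under the same parameters. Any of them could resolve B. longum better.

The reason is that the joint model has to account for read numbers. If your organism overamplifies in V3-V4, references predicted to amplify only there can be enlisted to explain the excess. Erroneous reads can enlist others. More regions usually help overall, yet individual species often lose resolution.

Score each of the four outputs as follows. Keep every B. longum group, because divergent gene copies can land in different ones. Give each reference an equal part of its group's frequency, and divide by the B. longum total to get p. The effective number of candidates is exp(−Σ p ln p). Record all four scores and make the lowest-scoring list your working answer.

Watch your shallower V6-V8 library, since a rare reference with perfect primer matches can be excluded for having no reads there.

Finally, the shortest list is not guaranteed to be right. Compare it with the remaining regions' reads, and Sanger sequence your isolate's full-length gene.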